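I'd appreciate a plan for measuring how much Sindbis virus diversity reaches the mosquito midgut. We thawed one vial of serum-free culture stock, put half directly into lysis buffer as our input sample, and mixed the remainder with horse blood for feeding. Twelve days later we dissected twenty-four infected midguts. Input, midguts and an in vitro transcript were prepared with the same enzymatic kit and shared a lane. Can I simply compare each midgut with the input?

Yes, you can. The input needs extra scrutiny when its RNA is extracted from the bloodmeal itself. Some batches then show many rare G>U calls, probably caused by guanine oxidation, which make the starting population look too diverse. That situation calls for comparing the twelve substitution types across meals and mosquitoes. Your input was lysed before any blood was added, so it could not have acquired that damage. Your midguts were also collected long after the meal was digested. Use the standard workflow.

1. Clean the reads and map them to the stock consensus. Remove poor alignments and avoid counting both mates where they overlap.

2. Define a set of well-covered sites shared by the samples, and subsample the libraries to equal depth. Check viral RNA amounts if you have them, because a library made from few genomes can look artificially uniform.

3. Measure the technical error rate in your transcript control. Set a common detection limit from it, and call variants independently in the stock and each midgut. Retain every substitution type. Avoid an arbitrary high cutoff, since much of the real input variation may be rare.

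4. At each site, square the allele frequencies, add them, and subtract the total from one. Average across the shared sites to obtain approximate nucleotide diversity for each sample.

5. Divide each midgut's diversity by the stock's. Show all twenty-four ratios, and obtain an interval for their mean by resampling mosquitoes.

6. Plot each variant's stock frequency against its midgut frequency. Losses and large jumps that differ among mosquitoes are consistent with a small founding population. List newly detected variants separately, since they may have arisen after feeding or been below detection in the stock.

Read ratios below one as a net reduction in diversity by day twelve. That reduction reflects both the initial infection and whatever drift, selection and mutation followed.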